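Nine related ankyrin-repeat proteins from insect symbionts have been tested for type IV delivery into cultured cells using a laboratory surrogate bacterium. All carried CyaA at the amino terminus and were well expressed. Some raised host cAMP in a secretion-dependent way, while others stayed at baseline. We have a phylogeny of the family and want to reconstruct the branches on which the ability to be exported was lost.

Reconstruction will wait until each baseline protein has been retested with carboxy-terminal CyaA. Although export signals typically occupy that end, some substrates need the reporter there, and relatives can have opposite preferences despite good expression. Apparent evolutionary losses could therefore be tagging effects.

We will code a protein as exported if either fusion reproducibly exceeds background with a clear reduction in the secretion mutant. Single-orientation negatives will be coded as missing. Two expressed, negative fusions with working controls will be coded as "not detected", and any losses inferred from them will remain provisional.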